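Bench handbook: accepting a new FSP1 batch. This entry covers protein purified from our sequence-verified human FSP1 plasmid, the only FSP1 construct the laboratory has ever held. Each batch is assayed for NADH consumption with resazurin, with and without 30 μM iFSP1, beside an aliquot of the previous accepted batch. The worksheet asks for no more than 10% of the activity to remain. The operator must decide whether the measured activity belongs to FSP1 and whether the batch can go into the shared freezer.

A hasty pass based on NADH loss alone could credit FSP1 with background oxidation or a contaminant's activity. The inhibitor well guards against this.

1. Confirm the construct. A high dose misleads when mouse protein is expected to resist it, because iFSP1 is human-specific in cells but inhibits purified mouse FSP1 too. With IC50 values near 13 μM for mouse and 0.3 μM for human, sorting species needs about 2 μM and reference curves. We hold only human FSP1, so the usual single dose is appropriate.

2. Run enzyme-free blanks, solvent controls and 30 μM iFSP1 wells for both batches. Match the solvent and substrate concentrations, since either can change the rate.

3. Divide the blank-corrected inhibited rate by the blank-corrected solvent rate. The dose is roughly a hundred times the human IC50, so almost nothing should remain.

4. Accept the batch if at most 10% remains and the previous batch behaves normally. If both fail, check the inhibitor stock. If only the new one fails, investigate its purity.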